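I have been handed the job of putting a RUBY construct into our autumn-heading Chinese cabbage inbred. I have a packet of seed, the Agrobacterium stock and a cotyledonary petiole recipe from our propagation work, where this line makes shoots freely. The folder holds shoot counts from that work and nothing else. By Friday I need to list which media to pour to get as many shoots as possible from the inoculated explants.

Those counts describe tissue that never met bacteria, so I should expect about half as many shoots once I inoculate.

My most important plate is the one I sow on. It gets 50 µM tenoxicam to damp the seedlings' defences, which might lift the later shoot yield by a third or a little more. I am tempted to put it in the co-cultivation and shoot plates, but it does not help at those stages, so they get none.

I cannot simply inherit the NAA level either, because infection pushes the optimum upward. I will pour the propagation level and three higher ones, all with the same cytokinin, silver nitrate and antibiotic against Agrobacterium, and judge them with dipped petioles. RUBY lets me pick red shoots, so I can spare the tissue kanamycin and hygromycin.

Will our inbred respond? Support for the treatment is thin, so I will also sow on solvent alone, aim for three sets of 50 explants per treatment and keep some extra explants undipped. At 25–30 days I will calculate shoots per explant, remembering that extra shoots need not be independent events.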